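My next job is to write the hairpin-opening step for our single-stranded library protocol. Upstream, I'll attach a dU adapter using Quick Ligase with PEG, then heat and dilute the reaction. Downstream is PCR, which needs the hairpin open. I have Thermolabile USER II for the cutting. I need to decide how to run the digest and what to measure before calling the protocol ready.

What I need to measure is opening of ligated molecules. Free adapter in fresh buffer cuts almost to completion, yet after a Quick Ligase reaction has seen 95°C and twofold dilution, direct addition opens only around 10% of the product. I don't know why, so I shouldn't guess which component to fix.

My default will be the complete cleanup and digest. I'll add 40 µL water to 10 µL ligation, run an RNA Clean & Concentrator column, and elute in 10 µL. Each 5 µL gets 3 µL water, 1 µL 10× CutSmart and 1 µL USER II at 1 U/µL, then 15 minutes at 37°C. I expect about 85% opening and about 10% column loss for picomoles of a 100-nt product. For trace inputs, I'll measure recovery myself.

First I'll ligate a defined oligo, heating included, and try it directly, directly with 1× CutSmart, and by my default. Each gets its own no-enzyme lane on a denaturing gel, and I'll score the intact ligated band as 1 − treated/untreated. I'll drop the column only if a direct version works.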